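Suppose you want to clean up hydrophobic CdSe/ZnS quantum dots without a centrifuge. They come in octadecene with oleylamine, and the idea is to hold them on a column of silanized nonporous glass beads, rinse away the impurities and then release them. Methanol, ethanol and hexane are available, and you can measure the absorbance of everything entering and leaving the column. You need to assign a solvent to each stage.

**1. Ethanol precipitates the dots, so why not load with it?**

Clumping doesn't guarantee sticking. Ethanol agglomerates don't visibly adhere to flat slides, and whether a packed bed retains them is unknown.

**2. Which solvent should carry the crude in?**

Use methanol. It leaves the oil as a separate phase, and the dots stay on the beads.

**3. How do you settle the sequence for your crude?**

Capture is established for one formulation, so check a small column's waste for dots. If the column retains them, load and wash with methanol, wash with ethanol, and elute with hexane.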